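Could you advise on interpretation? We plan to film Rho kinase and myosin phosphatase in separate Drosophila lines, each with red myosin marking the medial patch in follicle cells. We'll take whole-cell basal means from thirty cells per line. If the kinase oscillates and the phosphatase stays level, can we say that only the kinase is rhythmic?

Your means lump the patch together with everything around it, and a response limited to one subset shrinks when pooled. Immunologists meet this when Myc induction regrows the thymus in only some mice, for reasons unknown, and the group average understates their benefit.

Your responding subset is the patch, and the remainder goes further by changing in the opposite direction. Phosphatase moves inward to the myosin from the surrounding basal surface, leaving the mean almost unchanged. Kinase shows up because its basal total rises. You would be dismissing a real rhythm.

Add a small square on the time-averaged myosin patch, away from junctions, and keep it fixed relative to the cell. Compare its traces with your whole-cell means. Expect local phosphatase to cycle every six to seven minutes, roughly a minute after myosin.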